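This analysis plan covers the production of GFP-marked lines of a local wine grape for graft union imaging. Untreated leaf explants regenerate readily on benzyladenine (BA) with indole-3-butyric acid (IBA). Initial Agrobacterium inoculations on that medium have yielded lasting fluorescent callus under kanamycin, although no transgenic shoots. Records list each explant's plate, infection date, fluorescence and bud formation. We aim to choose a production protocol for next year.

Regeneration without infection and selection can greatly overpredict transgenic recovery, so media will be compared on inoculated, selected explants. Because extra IBA may accomplish nothing, both IBA and indole-3-acetic acid (IAA) will be tested at 0.1–0.5 mg/L in 0.1 steps, against BA at 1.5–3.0 mg/L in 0.5 steps. Assignments will hold from preculture through shoot formation. The endpoint is independent GFP-positive shoots per inoculated explant, with 150 explants per combination. Our leading candidate, 2.5 mg/L BA with 0.4 mg/L IAA, has slender support from one cultivar, which this comparison will check.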